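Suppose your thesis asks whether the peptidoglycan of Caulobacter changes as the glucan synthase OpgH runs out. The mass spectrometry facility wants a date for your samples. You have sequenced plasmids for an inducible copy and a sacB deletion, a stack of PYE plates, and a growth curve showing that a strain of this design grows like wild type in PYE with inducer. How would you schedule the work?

Your date depends on getting the strain, so begin by pouring M2G plates. That curve describes cells that already exist. Making them can fail in PYE, perhaps because such a dilute medium stresses the envelope during transformation and selection. Carry out recovery, integrant selection, outgrowth, sucrose counterselection and patching in M2G plus inducer, since nobody knows which stage is vulnerable. Budget three to five days for each round of plates. Book the instrument once you have confirmed the deletion and inducer dependence. From then on, PYE with inducer is fine for growing your starter cultures.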